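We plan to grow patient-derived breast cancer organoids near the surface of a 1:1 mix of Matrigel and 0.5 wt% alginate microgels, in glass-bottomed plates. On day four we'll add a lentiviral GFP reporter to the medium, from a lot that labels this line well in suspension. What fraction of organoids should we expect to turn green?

Best answer: A weak vector is the usual fear, but your lot already works on these cells.

The harder part is that you're forecasting passage through a blend, probably from what you know of its ingredients. That is unreliable, because a material that has been diluted, broken up and mixed need not obstruct things as it does alone.

Here, set Matrigel allows almost no transduction and bulk alginate has a tight mesh, so you'd guess a few percent. That guess is more than tenfold too low, and might make you drop a workable experiment.

This particular mixture largely removes the barrier, probably by letting more vector reach the cells. Expect roughly 80–90% of organoids to be positive. Settle dose and exposure in a small pilot with pure Matrigel, suspension-transduced and vector-free controls. After a few days, count positive organoids at several depths, and separately count green cells within each, since a positive organoid may be only partly labeled.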